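An analyst might reasonably expect an hour in 72% sulfuric acid to dissolve any cellulose powder. Certain coarse grades nevertheless leave a residue, probably because acid creeps only slowly into their crowded interiors, and their glucose is underestimated. Milling and longer swelling improve recovery. Even an aggressive reagent acts only on what it touches.

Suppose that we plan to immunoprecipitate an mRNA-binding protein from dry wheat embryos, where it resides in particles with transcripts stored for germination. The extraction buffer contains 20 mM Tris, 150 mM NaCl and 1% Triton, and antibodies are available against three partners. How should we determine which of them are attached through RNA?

Any test that destroys the link must get inside the particle that contains it. Closely packed material slows or prevents entry, so part of the target may remain when treatment is assumed complete. With RNase in place of acid and storage particles in place of powder grains, the residue would be uncut RNA, and its passengers would be misclassified as protein-bound.

Breaking the particles apart completely would destroy the associations of interest, so a gentler opening is needed. Some particles from cultured cells resist 100 µg/mL RNase A at 150 mM NaCl but release partners when digested in higher salt, probably because they loosen. In wheat, this remains a possibility to check.

Prepare two tubes each at 150, 450 and 600 mM NaCl, adding that dose of RNase A to one and buffer to the other. Try thirty minutes at 25 °C, adjusting by measuring surviving RNA. Immunoprecipitate, normalise partners to bait, and classify each at the highest salt concentration that it tolerates without enzyme.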